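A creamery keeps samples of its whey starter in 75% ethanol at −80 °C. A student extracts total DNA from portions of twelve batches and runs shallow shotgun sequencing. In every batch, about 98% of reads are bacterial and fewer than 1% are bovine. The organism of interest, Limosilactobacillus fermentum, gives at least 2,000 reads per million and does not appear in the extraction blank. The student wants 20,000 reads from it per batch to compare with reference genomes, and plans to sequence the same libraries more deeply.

**1. When does a dairy sample need more than total DNA extraction, and is this such a case?**

Extra preparation is needed when animal DNA crowds out a scarce target. In raw milk, the host commonly accounts for more than 95% of reads. Selectively lysing host cells and digesting their DNA is then the better starting point, and ethanol preservation does not exclude it. Here, however, bovine reads are below 1%. Removing every one would improve the target's share by a factor of at most 1/0.99, or about 1.01. The treatment could also lose bacterial DNA and shift the community profile. The student's plan is right.

**2. How much sequencing is required?**

Divide the desired number of target reads by the target's reads per million. This gives 20,000/2,000, or 10 million reads for the poorest batch. Ordering about 12 million leaves a margin for filtering and uneven pooling. The shallow run is a good guide because the very same libraries will be used.

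**3. How should the student complete the comparison?**

First, check that enough of each library remains, then pool and sequence them with the blank. Second, filter the reads for quality, classify them with Kraken2, and confirm the target assignments with BLAST. Third, check that target counts still stand well above the blank at the greater depth. Fourth, map the target reads to each candidate genome and divide the number of SNPs by the number of bases covered. The lowest value marks the closest reference, which may be a relative of the actual strain. Finally, test whether 20,000 reads are sufficient for this species by repeatedly drawing that many from a known isolate's data and seeing whether the correct reference wins. If it does not do so reliably, raise the read goal and recalculate the depth.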